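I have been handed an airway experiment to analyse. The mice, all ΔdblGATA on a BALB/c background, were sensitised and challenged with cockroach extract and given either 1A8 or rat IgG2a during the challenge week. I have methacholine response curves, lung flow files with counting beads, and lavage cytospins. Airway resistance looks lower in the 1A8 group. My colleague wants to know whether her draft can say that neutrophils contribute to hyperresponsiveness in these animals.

My first question is what else the antibody could have removed. In an allergic mouse lung, many eosinophils may express Ly6G and disappear along with neutrophils after 1A8. With wild-type animals I would have to count them and, if they fell, ask for a comparison with something like anti-CCR3.

These mice are ΔdblGATA, though, so eosinophil development is blocked in both groups. The antibody cannot have lowered resistance by removing cells that were already missing. An eosinophil depletion arm would add nothing, and the ordinary comparison with the isotype is the right analysis.

I will start by confirming that neutrophils went down in the lung. Injected 1A8 covers the epitope, so a blank Ly6G channel would prove little. I will gate live CD45-positive, CD11b-positive, Siglec-F-negative cells with intermediate Ly6C and granulocyte scatter, then see whether the cytospins agree.

Next I will use the beads to convert events into cells per lung. Percent loss is 100 × (1 − treated count / isotype count). I will run the same calculation for CD4 T cells, since a change there would affect how I describe the mechanism.

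Then I will compare the methacholine curves, treating each mouse as the experimental unit and the successive doses as repeated measurements. I want the size of the difference and its confidence interval, because so far I have only judged it by eye.

If depletion was substantial and the resistance difference holds up, I will tell her to keep the sentence. It can say that neutrophil depletion reduced hyperresponsiveness in allergen-challenged ΔdblGATA mice, supporting a neutrophil contribution in this strain. She needs no additional animals for that claim.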